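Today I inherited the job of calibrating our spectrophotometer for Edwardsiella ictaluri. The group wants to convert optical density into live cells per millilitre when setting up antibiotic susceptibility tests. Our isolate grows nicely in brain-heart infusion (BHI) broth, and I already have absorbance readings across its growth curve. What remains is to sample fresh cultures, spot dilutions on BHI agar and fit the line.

Good growth in broth does not tell me whether a lone cell will grow on a plate. E. ictaluri can come up in patches on unsupplemented BHI agar, probably because crowded cells clear peroxide together while scattered ones cannot. Any undercount would be built into every later use of my calibration.

So I will make all the counting plates with 100 U/mL bovine liver catalase, which brings back individual colonies. With powder at 4,000 U/mg, that means 25 mg per litre, freshly dissolved, filter-sterilized and added to agar at 45–50 °C. The plates will stay cold and dark until needed. I see no reason to change the broth.

After incubation at 30 °C, I will count distinct colonies and look again at 48 hours. Should anyone want the curve on selective agar, that needs catalase too, and its reference must be supplemented BHI, as plain BHI might share its failure.

This remedy rests on experience with a single strain, and the size of the loss is unknown. Spotting one series on both plain and supplemented plates will show whether ours needs it.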